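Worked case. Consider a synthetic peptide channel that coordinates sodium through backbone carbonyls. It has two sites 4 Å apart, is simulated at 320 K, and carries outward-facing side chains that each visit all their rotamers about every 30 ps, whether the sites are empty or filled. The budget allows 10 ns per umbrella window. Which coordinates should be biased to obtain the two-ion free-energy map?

Whenever the backbone forms a site, motions elsewhere in the same residue may influence binding. They corrupt a map if they are too slow to average out during sampling. This is the difficulty with F357 of CLC-ec1, whose rare rotations can conceal a stable ion pair, and which calls for separate restrained maps and torsional profiles at fixed occupancies.

Compare the timescales in the present channel. A 10 ns window contains roughly 300 rounds of rotamer exchange at any occupancy. Whatever influence the side chains have is therefore already included with its equilibrium weight.

Bias only the two axial ion positions, each separately, at 0.5 Å spacing and 20 kcal/mol/Å². Leave the side chains free, confirm that adjacent histograms overlap, and combine all windows in one WHAM calculation.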